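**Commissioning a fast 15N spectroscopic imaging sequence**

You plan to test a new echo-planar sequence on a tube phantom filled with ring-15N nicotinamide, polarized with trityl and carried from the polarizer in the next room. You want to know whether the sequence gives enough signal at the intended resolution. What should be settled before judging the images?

A blank image could wrongly condemn a working sequence. In one setup at least, neutral transfer erases nicotinamide's ring polarization despite D2O or a transfer magnet, while water at pH 12–13 preserves it. Start with pH 13 medium (40 mM Tris, 0.2 g/L EDTA, roughly 0.15 M NaOH). Because sites report different outcomes, compare simple spectra after otherwise identical basic and neutral transfers. Leave the phantom alkaline, since neutralizing costs about 80% of the polarization. Unless neutral transfer gives an equally strong, usable peak, test the sequence with the basic solution.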